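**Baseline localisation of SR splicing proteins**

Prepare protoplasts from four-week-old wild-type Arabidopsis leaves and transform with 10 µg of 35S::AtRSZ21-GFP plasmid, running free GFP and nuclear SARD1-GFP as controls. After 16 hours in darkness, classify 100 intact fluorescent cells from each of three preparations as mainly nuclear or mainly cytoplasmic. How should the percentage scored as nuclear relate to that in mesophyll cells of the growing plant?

The comparison is between largely the same cell type in two conditions, since leaf protoplasts come mostly from mesophyll. RSZ21 is a splicing factor actively imported into the nucleus, and wild-type cells have the machinery to do this. The question is whether the assay shifts enough protein to change a cell's category.

Protoplasts experience wall digestion, osmotic stress, transfection and prolonged darkness, unlike cells in the growing leaf. These could alter SR protein phosphorylation and shuttling. The controls would not cancel such an effect, because neither free GFP nor SARD1 reports on SR-specific import. However, stress and phosphorylation changes typically redistribute plant SR proteins among speckles, nucleoplasm and nucleolus, all of which score as nuclear. Changing the percentage would require most of the signal to move into the cytoplasm, which is unlikely in intact wild-type cells.

The other difference is that the scored cells overexpress a tagged protein. Saturated import or released GFP could add cytoplasmic fluorescence, especially in the brightest cells. This would matter for a precise nuclear-to-cytoplasmic intensity ratio, but a faint haze around a bright nucleus still scores as mainly nuclear. Selecting only intact, transformed cells likewise introduces little bias when nearly all mesophyll cells are expected to share the same localisation.

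The percentage scored as nuclear should therefore be high, probably roughly 90 to 100%, and should approximate that in mesophyll cells of the growing plant. It is a reasonable baseline for nuclear versus cytoplasmic localisation and needs no correction, although finer features such as speckle size may differ.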